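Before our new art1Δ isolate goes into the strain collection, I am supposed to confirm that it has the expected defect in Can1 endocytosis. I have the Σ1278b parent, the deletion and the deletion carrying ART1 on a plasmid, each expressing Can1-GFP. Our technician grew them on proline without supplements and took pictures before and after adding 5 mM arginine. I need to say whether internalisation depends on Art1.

Would proline obscure the answer? It can when cycloheximide is the trigger, because Can1 then leaves the surface even without Art1 and Bul1/2. These cultures received only arginine, whose transport exposes Can1's Art1 recognition site, so the ordinary comparison applies. I'll calculate mean rim intensity over mean interior intensity before and after treatment. If that value decreases in the parent, stays high in the deletion and decreases again with the plasmid, I will record the response as Art1-dependent and freeze the isolate.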